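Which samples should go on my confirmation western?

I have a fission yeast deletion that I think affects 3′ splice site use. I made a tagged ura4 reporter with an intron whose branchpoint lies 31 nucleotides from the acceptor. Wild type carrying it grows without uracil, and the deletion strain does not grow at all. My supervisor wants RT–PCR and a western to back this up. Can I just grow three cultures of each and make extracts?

First make some versions with shorter spacing, and choose the western construct by how much product wild type makes. Cells can grow on less Ura4 than a blot detects, so your plate reporter may barely splice in either strain. Two nearly empty lanes would understate a real defect.

Try 12, 16 and 21 nucleotides alongside your 31, without creating a nearer acceptor. Test all four in both strains by spotting, RT–PCR and western. Include 5-fluoroorotic acid plates, which can expose milder defects.

Keep the weak construct for the growth figure. For gels and blots, take one whose product is well above background in wild type and clearly reduced in the deletion. Both strains may grow without uracil on that construct, which is fine. The best spacing depends on your intron, so show the whole series.

Run the 12-nucleotide version as a detection control. If your tag is N-terminal, truncated protein from unspliced RNA can also confirm expression. When those controls work but neither strain shows spliced product, move to a stronger reporter before doubting your plates.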